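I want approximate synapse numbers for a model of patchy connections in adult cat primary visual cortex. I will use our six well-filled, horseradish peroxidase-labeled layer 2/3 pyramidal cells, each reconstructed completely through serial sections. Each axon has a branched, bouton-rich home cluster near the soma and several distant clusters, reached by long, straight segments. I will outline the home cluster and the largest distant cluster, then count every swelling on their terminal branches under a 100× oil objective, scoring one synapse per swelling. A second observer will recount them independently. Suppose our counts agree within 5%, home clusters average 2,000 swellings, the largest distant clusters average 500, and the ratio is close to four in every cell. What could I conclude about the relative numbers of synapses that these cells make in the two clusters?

Agreement within 5% tells me that two people can recognize the same swellings, but we could both be counting something that corresponds imperfectly to synapses. Some swellings contain mitochondria without a synaptic contact, some boutons make two contacts, and some synapses sit on barely thickened axon. For cortical pyramidal cells, though, one synapse per bouton is a reasonable approximation. Any error shared by the two clusters also cancels when I divide one count by the other.

Would the error differ between them? I am comparing terminal branches of the same axon within the same cortical area. The long connecting segments, which may be myelinated and carry few synapses, do not enter the count. To erase a fourfold difference, distant swellings would need to represent four times as many synapses each as home swellings do, and I have no reason to expect anything approaching that.

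The peroxidase has farther to travel to a distant cluster, so fading could hide fine branches and inflate my ratio. But these cells are well filled and completely reconstructed, and I would expect uneven filling to give varying ratios across six injections. Injury from the injection could bead an axon near the soma, yet that too would be unlikely to give nearly the same excess every time. Shrinkage during fixation changes the spacing of boutons without changing their number, and although the reaction product can exaggerate their outlines, I am not measuring size.

For the model, I need to remember that I selected the largest distant cluster. Each cell has several, so their combined output could rival that of the home cluster, and the counts say nothing about synaptic strength.

I would conclude that these cells make roughly four times as many synapses in the home cluster as in their largest distant one. I trust that ratio more than the absolute figures of about 2,000 and 500, but both are good enough for an approximate model, and I would use them as they stand.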